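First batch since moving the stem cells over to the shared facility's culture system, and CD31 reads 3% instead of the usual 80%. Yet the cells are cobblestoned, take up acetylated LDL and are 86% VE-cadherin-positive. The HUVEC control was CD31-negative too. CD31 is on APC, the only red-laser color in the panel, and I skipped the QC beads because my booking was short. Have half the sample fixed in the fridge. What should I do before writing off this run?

Don't write it off. With HUVECs negative too, the CD31 measurement has failed, and your other results say these cells are endothelial. I'd check these in order:

1. The red laser or APC detection is the likeliest fault, since nothing else in your panel uses it. Ask the facility to run QC beads and check that the laser is on, with the right delay, filter and voltage.
2. The antibody may be degraded, omitted or the wrong one. Confirm it's anti-human, then put it on compensation beads alongside another APC antibody that you know works. If only yours is dark, replace it. If both are dark, it's the instrument.
3. If both are bright, suspect the staining or preparation, such as harsh trypsinization or fixation before staining. Repeat on fresh HUVECs lifted gently with Accutase.

Save the fixed half until HUVECs give a clear signal. Keep it dark at 4°C, in buffer rather than fixative, and run it within a few days. If it's already stained, rerun a portion once the laser checks out, or use another cytometer. Otherwise, stain with CD31 in a free blue-laser channel such as FITC or PE, alongside identically fixed HUVECs.

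Meanwhile, keep any live cultures going. If cytometer time is scarce, CD31 immunofluorescence on a spare well will settle it.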